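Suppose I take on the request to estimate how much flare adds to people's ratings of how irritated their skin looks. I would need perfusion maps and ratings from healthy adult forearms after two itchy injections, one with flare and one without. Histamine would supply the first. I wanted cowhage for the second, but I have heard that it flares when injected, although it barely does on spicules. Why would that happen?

Widespread flare is driven by mechano-insensitive C-fibres, and the best guess is that injected cowhage activates some of them. Perhaps injection reaches deeper endings, or perhaps it exposes more endings to more material. The effect itself is clear: about 1 cm² of vasodilation with spicules becomes roughly tenfold more with injected extract. Both my conditions would flare, undermining the estimate. β-alanine and BAM8-22 usually itch without widespread flare when injected. I will compare histamine with 0.04 mg/mL BAM8-22, collect ratings within 3.5 minutes, and verify itch and flare area in each trial.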